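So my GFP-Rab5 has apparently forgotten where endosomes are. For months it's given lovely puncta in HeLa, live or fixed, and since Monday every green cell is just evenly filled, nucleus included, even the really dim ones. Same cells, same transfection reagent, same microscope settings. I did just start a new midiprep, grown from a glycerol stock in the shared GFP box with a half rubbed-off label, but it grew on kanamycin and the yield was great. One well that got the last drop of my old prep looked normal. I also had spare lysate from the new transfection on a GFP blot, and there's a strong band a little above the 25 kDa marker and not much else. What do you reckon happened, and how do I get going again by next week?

You've most likely grown empty EGFP vector. Free GFP is about 27 kDa and fills the cell and nucleus, whereas GFP-Rab5 should run near 50 kDa. Both plasmids would grow on kanamycin.

1. Today, rinse the old prep tube with 10 µl of water or TE, transform competent cells and plate on kanamycin. An "empty" tube usually holds plenty.
2. Miniprep three colonies and send them for whole-plasmid sequencing. For a quicker answer, digest alongside the suspect prep, looking for the roughly 650 bp insert.
3. Transfect the miniprep DNA directly, check for puncta next day, and midiprep a good clone.

If the tube's gone, borrow verified DNA or streak other candidate stocks and screen single colonies. Then make your own glycerol stock and flag the dodgy one.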